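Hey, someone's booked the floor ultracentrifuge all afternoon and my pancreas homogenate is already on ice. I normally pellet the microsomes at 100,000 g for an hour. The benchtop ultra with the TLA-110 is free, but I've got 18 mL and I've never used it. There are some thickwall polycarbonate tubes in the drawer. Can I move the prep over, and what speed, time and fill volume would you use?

Yes, move it over. Spin at 50,000 rpm (roughly 100,000 g average) for 30 minutes at 4 °C. The short path pellets faster, though your usual hour is fine too.

Thickwall polycarbonate tubes for the TLA-110 are 13 × 56 mm and hold 3.2 mL, so use six at 3 mL each. Confirm the drawer tubes' identity, fill and speed rating against the rotor manual, and reject any with crazing.

Clear debris and mitochondria first as usual. Balance pairs by weight and load them opposite each other, leaving two opposing holes empty. Prechill the rotor, check its O-rings, and have a regular user show you how it locks on. Mark each tube's outer wall to find the pellet.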